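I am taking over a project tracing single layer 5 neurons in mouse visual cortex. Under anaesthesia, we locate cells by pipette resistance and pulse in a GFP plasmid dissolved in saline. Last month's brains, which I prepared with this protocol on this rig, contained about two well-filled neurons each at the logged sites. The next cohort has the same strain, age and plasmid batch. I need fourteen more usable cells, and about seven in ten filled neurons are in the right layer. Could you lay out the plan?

Continue with your saline protocol. For a new attempt at blind electroporation in mouse brain, I would choose potassium gluconate internal solution, because saline can give normal contacts without any later expression. That advice has a narrow evidence base, however, and your own histology shows that saline labels neurons in exactly this preparation. You have no failure to correct.

Keep your established settings wherever they differ from the typical values below.

1. Make the plasmid up in the same saline at the same concentration, ordinarily 50–300 ng/µl. Include fluorescent dye to make blockages visible, and filter it.
2. Pass a 4–12 MΩ pipette into the brain at around 150 mbar, then search layer 5 at 15 mbar.
3. Descend by 2 µm each second until resistance has grown over consecutive steps to 8–10% above its starting value. There is no need to press further.
4. Vent the line and apply no suction. Resistance that keeps climbing is encouraging. If it drops abruptly, clear the tip and look for another cell.
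5. Watch for firing for 1–2 minutes. If none occurs, try single current injections of 10–200 nA lasting 2–5 ms, and move on if you cannot evoke a spike.
6. Deliver a train lasting about one second at 50 Hz, with 0.5–2 ms pulses near −12 V.
7. Write down the coordinates, leave at least 200 µm between sites, and perfuse after 4–7 days.

Use your own yield for the budget. With two filled neurons per mouse and a usable fraction of 0.7, you need 14 ÷ (2 × 0.7) = 10 mice, provided you make the same number of penetrations as before.

Section the first two or three brains as they become available, compare the cells with your coordinates, and revise the total if either rate has shifted. Lower the voltage if neighbouring cells are labelled together. Otherwise, finish the cohort as planned.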